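Caliper jaws closed on a small tumor in a mouse's cheek also enclose muscle. The reading can indicate a sizeable growth where almost none exists, and groups with different tumor burdens can appear well matched.

Similarly, manganese vanishing from a hydroponic tank is easily booked as plant uptake. Yet much of it may never enter the crop, possibly because it precipitates or microbes oxidise it. In both cases, the measurement covers more than its name admits.

**Worked case**

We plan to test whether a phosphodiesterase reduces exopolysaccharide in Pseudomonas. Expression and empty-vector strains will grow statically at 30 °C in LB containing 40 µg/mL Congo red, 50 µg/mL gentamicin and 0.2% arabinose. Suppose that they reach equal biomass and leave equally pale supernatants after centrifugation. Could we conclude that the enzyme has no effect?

Paleness records all removal of dye, and so exaggerates binding if another route exists. Gentamicin provides one by precipitating Congo red. Like the manganese, this dye leaves solution without reaching its supposed destination. Like the muscle, it can make unequal samples look alike. A working enzyme could be dismissed.

The conclusion therefore requires an assay without gentamicin, as even a matched blank may precipitate differently from a culture. Maintain selection overnight, pellet the cells, and resuspend them in antibiotic-free LB. Inoculate at OD600 0.05, excluding gentamicin from every dye-containing culture and control. Before accepting a negative result, confirm plasmid retention by plating dispersed endpoint cultures with and without the antibiotic.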